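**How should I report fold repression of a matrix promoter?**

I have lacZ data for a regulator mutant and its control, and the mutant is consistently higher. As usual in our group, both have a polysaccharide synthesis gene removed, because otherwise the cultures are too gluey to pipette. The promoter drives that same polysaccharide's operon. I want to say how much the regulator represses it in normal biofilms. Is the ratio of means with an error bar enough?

**Best answer**

You need another pair of strains first. Sharing the synthesis deletion only controls for it if it doesn't interact with your regulator mutation. When they do interact, you can see around twofold repression although matrix-producing cells have next to none, and it will replicate nicely.

Put the same single-copy reporter into wild type and mutant with all matrix genes present. Run all four strains together in your biofilm's medium, temperature and aeration. Deal with the glue physically by pooling film and liquid, dispersing well, and taking OD600 from the suspension you assay. Check total protein if lumps survive.

Report mutant/wild type from the intact pair, with a confidence interval and the absolute difference. If it is near one, don't claim substantial repression.

Then test the regulator-by-background interaction in a two-way ANOVA on log activity. Tight agreement between the ratios validates your easy strains for this promoter and condition, but a nonsignificant result with a wide interval does not. The evidence here covers just one regulator and promoter, so your pairs may well agree.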